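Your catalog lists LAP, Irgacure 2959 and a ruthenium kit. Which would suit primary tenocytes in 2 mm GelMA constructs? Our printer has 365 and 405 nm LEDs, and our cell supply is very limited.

I'd choose LAP with your 405 nm LED. It dissolves readily, is well established with primary cells, and absorbs weakly enough at that wavelength to cure evenly through 2 mm.

Irgacure 2959 barely absorbs at 405 nm and is slow even at 365 nm, so your cells would face minutes of UV. Ruthenium with persulfate is the better alternative for much thicker or cloudy constructs, or if oxygen leaves fine strands undercured. A typical start is 0.2 mM ruthenium with 2 mM persulfate, though it tints the gel and begins curing in room light.

To spend as few tenocytes as possible, I'd proceed this way:

1. Make a 1% (w/v) LAP stock in PBS, filter sterilize it and keep it dark. Use it at 0.1% in 5 to 8% GelMA.
2. Measure the light at the print bed and aim for about 10 mW/cm², since printer percentage settings don't transfer between machines.
3. Cure cell-free 2 mm constructs for 30, 45, 60 and 90 seconds. Keep the shortest exposure that holds its shape overnight at 37 °C, and cut one open to check the underside. The warm incubation matters because cool GelMA looks solid even when uncured. If none holds, raise LAP to 0.2%.
4. Test that exposure and the next longest with tenocytes in 10 µL droplets at 2 million cells/mL. Triplicates of both take only 120,000 cells per time point. Use the tenocytes themselves, because hardy cell lines can hide curing damage.
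5. Look for at least 80% viability at 24 hours and elongation within about a week, then confirm in one full-thickness construct. Early death calls for less light or LAP, while round cells that still stain live need a softer gel.

If even the gentlest cure kills cells, try 5 mM neutralized N-acetylcysteine in their medium for two hours before harvest, then wash it out so it can't hinder gelation. It may limit radical damage, but is unproven for tenocytes, so compare with untreated droplets.

Add warm medium straight after curing, and count any layer-by-layer exposures toward the total dose. If the shape is simple, cast it in a mold, since cartridge and nozzle dead volume can waste more cells than the entire pilot.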